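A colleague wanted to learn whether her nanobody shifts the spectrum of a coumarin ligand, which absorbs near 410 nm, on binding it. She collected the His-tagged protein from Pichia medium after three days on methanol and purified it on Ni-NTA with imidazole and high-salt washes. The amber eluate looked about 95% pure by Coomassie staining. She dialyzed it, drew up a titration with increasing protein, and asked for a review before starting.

Accepting a preparation on the strength of its gel is customary, but Coomassie reports only on proteins. The amber color points to a Pichia pigment that clings to the product through salt and imidazole. It absorbs broadly around 400 nm, so every addition of protein would add background beneath the ligand's peak.

She should reload a portion onto Ni-NTA in 20 mM Tris, 150 mM NaCl, pH 8.0. The decisive step is washing with 20 column volumes of that buffer plus 1% lauryldimethylamine N-oxide (LDAO). She should then pass 30 volumes of plain buffer and elute with 300 mM imidazole. Triton X-100 does not release the color, and Empigen does so poorly.

At equal protein concentration, the treated sample should lack the 350–500 nm absorbance of the original. Little protein loss is expected, but experience extends only to a few nanobodies, so she should run the wash on a gel and compare binding before and after. She should also measure leftover LDAO, since detergent can itself alter a coumarin's spectrum.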